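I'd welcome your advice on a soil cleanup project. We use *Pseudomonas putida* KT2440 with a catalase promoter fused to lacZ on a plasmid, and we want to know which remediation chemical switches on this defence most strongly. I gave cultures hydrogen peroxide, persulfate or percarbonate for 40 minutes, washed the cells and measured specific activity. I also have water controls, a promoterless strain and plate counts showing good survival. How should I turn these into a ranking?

A β-galactosidase reading reflects both how much enzyme was made and how much still works. Oxidants can inactivate it and may slow translation, so each chemical may conceal a different fraction of its induction, even reversing your ranking. Your controls cannot detect this, and washing does not repair it. Base the ranking on mRNA, and find out which enzyme readings deserve to accompany it.

1. Repeat the exposures with at least three independent cultures, collecting RNA and extract from each flask.
2. Run quantitative RT-PCR for the native catalase transcript, lacZ and a reference such as 16S rRNA. Verify that treatment leaves the reference steady, and include reactions lacking reverse transcriptase to catch plasmid DNA.
3. Subtract the reference Ct from the target Ct to obtain ΔCt. If amplification efficiency is close to perfect, fold induction is 2^(ΔCt water − ΔCt treated).
4. Challenge existing enzyme by incubating extract from untreated reporter cells with each dose or water for 40 minutes. Include oxidant-only blanks, and add reducing agents only at the assay because they quench oxidants. Retention is treated activity divided by water-control activity.
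5. Give the same treatments to cells with a constitutive lacZ fusion. Measure lacZ mRNA as well as activity, since even that promoter may respond. A fall in activity relative to mRNA indicates interference.
6. Accept activity only at doses showing no loss beyond replicate scatter in both tests. If a chemical fails, reduce its dose and retest, or use mRNA for the whole panel. There is little evidence to predict which doses will pass.
7. Calculate enzyme fold as treated over control specific activity after subtracting background. Report it beside mRNA fold, letting mRNA decide disagreements.

Do not divide enzyme fold by retention, because extracts and living cells experience different exposures. Nor is every gap damage, since stable LacZ made before treatment also flattens short responses.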